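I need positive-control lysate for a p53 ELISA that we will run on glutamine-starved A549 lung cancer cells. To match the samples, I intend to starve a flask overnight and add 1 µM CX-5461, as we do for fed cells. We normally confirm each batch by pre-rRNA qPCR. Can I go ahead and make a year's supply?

Run a small titration first. Without glutamine, 1 µM may neither lower pre-rRNA nor raise p53, even though uL5/uL18 synthesis persists, so your positive control could be negative. Starve for 16 hours, then give vehicle, 1, 3 or 10 µM for 8 hours. Compare pre-rRNA and p53 with the starved vehicle, and scale up the lowest dose that shifts both. About 10 µM can restore both, though that evidence comes from colorectal cells and needs checking in A549. Suspect a downstream block only if pre-rRNA drops without p53 rising.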